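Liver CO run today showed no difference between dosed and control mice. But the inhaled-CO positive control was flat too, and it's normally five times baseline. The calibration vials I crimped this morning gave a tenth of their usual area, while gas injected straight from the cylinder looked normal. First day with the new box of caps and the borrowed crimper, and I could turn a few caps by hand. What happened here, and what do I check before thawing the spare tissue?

Your vials almost certainly leaked. Caps that turn by hand aren't sealed, and normal direct injections with low vial standards put the loss in the vials. With the positive control flat too, today's run says nothing about your dosing.

The likeliest cause is a crimper that is misadjusted or the wrong size. Next is the new caps having thinner septa, a poor fit, or a material that reseals badly.

Before thawing anything, I'd do this:

1. Compare the new caps with the old for size and septum type, and adjust the crimper until they won't turn and the septum isn't puckered.
2. Push a few mL of air into sealed spare vials and look for bubbles under warm water.
3. Make triplicate standards with old and new caps, using both crimpers if you can. Read one set immediately and another after your full incubation. Loss that follows the crimper or the caps identifies the culprit.
4. If tight vials still read low, check the syringe used to fill them, then the headspace sampling needle. Fall back on the old caps and crimper if needed.

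Once standards hold their usual area, run one positive control liver, and thaw the rest only if it returns to about five times baseline. Don't rescale today's numbers, because each vial leaked differently. From now on, twist-test every cap before releasing the CO.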